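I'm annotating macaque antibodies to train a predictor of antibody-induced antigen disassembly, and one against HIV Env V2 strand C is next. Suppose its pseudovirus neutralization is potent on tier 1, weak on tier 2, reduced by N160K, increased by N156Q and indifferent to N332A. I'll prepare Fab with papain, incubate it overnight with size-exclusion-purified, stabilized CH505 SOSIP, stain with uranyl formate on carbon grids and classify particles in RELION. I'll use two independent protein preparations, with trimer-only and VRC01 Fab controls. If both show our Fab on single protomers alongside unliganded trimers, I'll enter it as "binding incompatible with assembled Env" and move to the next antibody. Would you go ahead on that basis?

Your neutralization profile helps predict what the grids can show. The N160K and N156Q effects fit an epitope around strand C, and indifference to N332A argues against the V3 glycan site. Potent tier 1 but weak tier 2 activity suggests that the epitope becomes accessible when the apex opens. Since neutralization generally requires engaging functional spikes, this antibody probably binds at least some assembled Env.

Acidic stain and adsorption to carbon can damage trimers, but your trimer-only and VRC01 controls should reveal general damage. Papain carryover is also largely covered if VRC01 Fab is prepared the same way. Size exclusion removes existing protomers, although it cannot stop more from forming overnight.

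What the controls cannot address is the difference between your imaging antigen and the Env that the antibody neutralizes. Stabilized CH505 SOSIP is engineered to stay closed, whereas tier 1 spikes open readily, differ in sequence and are anchored in a membrane. A Fab needing an open apex could ignore your trimers and collect protomers that dissociate spontaneously. Alternatively, it could bind a briefly open trimer and break it apart. Both routes give Fab-bound protomers beside unliganded trimers, yet they mean different things to a disassembly predictor, and neither excludes stable binding to an open spike. VRC01 binds closed trimers, so it does not test this, and a second preparation would reproduce the ambiguity.

I would run the imaging with two changes. First, record that outcome as "protomer-bound on stabilized CH505 SOSIP after overnight incubation, mechanism unresolved." Second, before assigning a training label, image a short time course with and without Fab on an open-prone trimer from a strain it potently neutralizes, looking for bound trimers that persist or give way to protomers. I am fairly confident that the proposed label risks misleading your predictor, but unsure whether this antibody actually drives disassembly.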